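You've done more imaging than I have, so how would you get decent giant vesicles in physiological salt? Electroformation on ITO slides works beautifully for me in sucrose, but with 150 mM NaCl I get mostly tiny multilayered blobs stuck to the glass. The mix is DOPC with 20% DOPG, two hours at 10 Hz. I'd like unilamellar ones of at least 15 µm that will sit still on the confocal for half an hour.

I'd switch to swelling on polyvinyl alcohol (PVA), since electroformation at 10 Hz works poorly in salt.

1. Spread 5% high-molecular-weight, fully hydrolysed PVA thinly on glass and dry at 50 °C for 30 minutes.
2. Spread 10 to 20 µL of lipid (1 mg/mL in chloroform) and vacuum-dry for 30 minutes.
3. Swell for 45 minutes in your saline plus 100 mM sucrose, then harvest with a cut tip.
4. Dilute into saline with glucose at matched osmolarity, and let them settle for 15 minutes in a sealed, BSA-coated chamber.

If they drift, tether them using 0.1 mol% biotinylated lipid and streptavidin on biotin-BSA. If PVA residues would matter, try electroformation at 500 Hz on platinum wires.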